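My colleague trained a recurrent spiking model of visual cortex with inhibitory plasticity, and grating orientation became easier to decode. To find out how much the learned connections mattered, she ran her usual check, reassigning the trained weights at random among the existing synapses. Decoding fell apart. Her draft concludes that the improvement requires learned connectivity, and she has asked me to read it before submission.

The conclusion is premature. Reassignment can strip inhibition from the neurons that need it most, so the failure may reflect newly unstable activity. She needs a never-trained network, sampled from the original weight distribution, with inhibition scaled to reach the final excitation/inhibition balance. She should freeze it, verify similar firing statistics, and evaluate a new decoder on held-out gratings. Such a network can recover almost the whole improvement. How often that happens is uncertain, so she should include finer orientations. Her claim gains support only if the trained model still wins.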